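When does "off" mean zero? In plant cells given a hormone-responsive luciferase plasmid, some enzyme is made without any hormone. After an overnight rest, induction is largely hidden, probably by what has accumulated.

Likewise, E. coli lacking an enzyme that supplies a surface sugar still leaks potassium when exposed to colicin N, an antibacterial protein that needs that sugar. Possibly enough receptor remains. Both supposed blanks retain activity that matters.

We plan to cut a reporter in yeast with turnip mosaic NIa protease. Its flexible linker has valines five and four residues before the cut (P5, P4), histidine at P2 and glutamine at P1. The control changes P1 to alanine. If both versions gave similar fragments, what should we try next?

One small change is being trusted to abolish a process, although such changes often leave it a way to continue.

| Case | Supposed zero | Possible remainder |
|---|---|---|
| Plant cells | No hormone | Stored luciferase |
| Bacteria | No sugar supply | Some receptor |
| Yeast | No glutamine | A usable site |

Blaming a yeast protease would therefore be premature. In leaves, this substitution can leave a site cleavable, probably because the P5 valine anchors a cut one residue upstream, with the new alanine just after it. Suspect that in yeast too.

Change both P2 and P1 to alanine, and recheck neighbouring cut positions. Compare all three reporters with active and inactive protease. NIa-dependent fragments should vanish from a resistant mutant.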